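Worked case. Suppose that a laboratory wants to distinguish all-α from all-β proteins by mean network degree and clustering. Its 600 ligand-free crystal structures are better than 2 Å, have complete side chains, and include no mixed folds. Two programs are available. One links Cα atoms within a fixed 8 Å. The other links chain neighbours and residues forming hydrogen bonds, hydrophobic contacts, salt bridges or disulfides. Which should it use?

Mixed folds would overlap both classes, but this collection has none.

The programs differ in how selectively they define a relationship. Averages describe only the links supplied to them, and counting everything nearby can swamp the few patterns that distinguish two groups.

The first program does so, probably by producing triangles in helices and sheets alike. Its overlapping output would make the averages look inadequate, although the radius is chiefly responsible. Even Cα networks separate near 5.5 Å, within a slim window that closes by 5.0 Å.

Choose the second program, whose separation tolerates a wider range of distances. Set hydrogen bonds to 3.8 Å, hydrophobic side-chain carbons to 5.0 Å, oppositely charged side-chain atoms to 6.0 Å and disulfide sulfurs to 2.2 Å. Tune the hydrogen-bond distance on training data, within roughly 3.4–5.0 Å. Expect all-α proteins to be higher in both measures, and measure each class's accuracy on families excluded from tuning.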